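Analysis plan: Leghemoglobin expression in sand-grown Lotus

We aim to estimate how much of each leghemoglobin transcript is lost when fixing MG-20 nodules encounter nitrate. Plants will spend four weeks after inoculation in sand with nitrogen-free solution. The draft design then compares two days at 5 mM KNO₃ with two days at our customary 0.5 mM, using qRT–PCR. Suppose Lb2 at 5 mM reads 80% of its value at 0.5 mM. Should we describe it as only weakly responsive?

That ratio alone will not be read as weak responsiveness. Under these conditions 0.5 mM can itself depress leghemoglobin transcripts by approximately one-third to two-thirds. If Lb2 were halved at that dose, the amount left at 5 mM would be 0.5 × 0.8 = 0.4 of the untreated level, and an apparent 20% loss would really be 60%.

The design will therefore include a concurrent 0 mM group, as well as a 5 mM KCl salt control. All groups will be harvested at one age because Lb1 and Lb2 expression declines in older nodules. Each gene will be assayed separately and normalized to the geometric mean of ubiquitin and eIF4A.

The primary estimates will be the ratios of 0.5 mM to 0 mM and of 5 mM to 0 mM, with confidence intervals. The original ratio will be secondary and labeled low versus high nitrate. Our claims will cover transcripts only. We will call Lb2 weakly responsive only if its change from the nitrate-free group is small.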